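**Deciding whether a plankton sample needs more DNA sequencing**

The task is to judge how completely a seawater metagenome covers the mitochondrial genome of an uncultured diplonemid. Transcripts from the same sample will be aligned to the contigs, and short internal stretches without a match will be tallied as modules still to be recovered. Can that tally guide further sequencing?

Diplonemid transcripts can carry dense A-to-I and C-to-U edits near junctions, which aligners treat as mismatches. Some apparently missing modules fit neighbouring flanks in Hemistasia phaeocysticola cox1, so test your organism's gaps individually.

Extend both neighbours into their genomic flanks in transcript orientation, accepting DNA A as cDNA G, DNA C as cDNA T, and up to about 50 Ts appended upstream. Merge only fits clearly exceeding many identically treated shuffled flanks. Search contigs and raw DNA reads equally tolerantly for the remainder, and sequence further for long stretches that stay unmatched.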